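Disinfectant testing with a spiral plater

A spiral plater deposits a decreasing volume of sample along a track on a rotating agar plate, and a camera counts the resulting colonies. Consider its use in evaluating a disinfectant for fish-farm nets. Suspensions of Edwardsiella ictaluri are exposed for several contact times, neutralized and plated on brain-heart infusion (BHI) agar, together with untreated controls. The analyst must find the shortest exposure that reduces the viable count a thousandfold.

The usual approach is to load ordinary BHI plates and count the sparse outer turns, but sparse cells are the very ones that may fail to grow. On this agar, E. ictaluri can appear as patches in place of individual colonies. Closely packed cells are thought to share the work of destroying peroxide in the medium, a protection that solitary cells lack. Software may then misread the patches, and missing survivors may flatter the disinfectant.

The remedy is to include bovine liver catalase at 100 U/mL in every plate, whether for treated or untreated samples. A litre needs 100,000 units, so divide that figure by the lot's U/mg to find the mass. For example, use 20 mg of a 5,000 U/mg preparation. Because the enzyme is heat-sensitive, bring the autoclaved agar to 45–50 °C before blending in a freshly made, filter-sterilized solution. Pour at once and store in cold darkness.

Next, run pure-culture dilutions on both supplemented and ordinary plates. This check matters because the effect is known only from spot plating of one strain, and the peroxide explanation is untested. Colony numbers should track dilution. Equal, well-resolved counts on both media mean that catalase is unnecessary. Patches that stop suddenly on supplemented agar call for fresh plates, made with enzyme confirmed to fizz in hydrogen peroxide.

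Plate at least three independent suspensions per exposure on one agar batch and hold them at 30 °C. Image them the following day and again at 48 hours, accepting counts once they level off. Use only sectors with separate colonies. Divide the count by the millilitres deposited there and multiply by the dilution factor to obtain CFU/mL. The required exposure is the shortest at which log10(control/treated) reaches 3.

If swabs from used nets later require selective plates, retain the catalase and qualify them against nonselective catalase agar. An ordinary BHI reference could share their defect.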